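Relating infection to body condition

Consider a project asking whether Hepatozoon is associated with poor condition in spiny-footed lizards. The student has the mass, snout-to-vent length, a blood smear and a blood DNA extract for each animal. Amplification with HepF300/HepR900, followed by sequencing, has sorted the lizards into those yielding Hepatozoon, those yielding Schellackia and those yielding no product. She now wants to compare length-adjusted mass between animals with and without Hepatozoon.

Most people would begin by pooling the Schellackia animals with those that gave no product. This can put infected lizards in the comparison group. Although designed for Hepatozoon, these primers favor Schellackia when both are present, and the trace may show nothing of the second parasite. Any effect of co-infection on condition would then be credited to supposedly Hepatozoon-free animals.

Settle the groups before fitting the model. Mark every Schellackia animal as unknown for Hepatozoon, and test its extract with the hemogregarine-specific HEMO primers or a calibrated melt-curve qPCR. Gamonts on its smear also establish hemogregarine infection, but a blank smear cannot clear it. Only a negative independent molecular test justifies "not detected." Ideally, screen all the lizards by qPCR, since those without bands may have light infections.

Then model mass against length and corrected status, noting co-infections. Fit the model with any unresolved animals in each group in turn to see whether the conclusion changes. The primer preference rests on few observations, and known template mixtures will show how strong it is locally.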